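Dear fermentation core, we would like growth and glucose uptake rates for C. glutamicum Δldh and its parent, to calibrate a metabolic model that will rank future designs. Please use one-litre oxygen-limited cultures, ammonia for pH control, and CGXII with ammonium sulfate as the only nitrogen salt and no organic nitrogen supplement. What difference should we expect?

Your request treats performance in a reduced recipe as a measure of what the cells can do. Plentiful fuel can conceal a lack of something else, and capacity then reads low. Isolated mouse muscle offers an example: stretch gives no detectable rise in protein synthesis in buffer with glucose and amino acids, but does in complete medium, possibly because that is more nourishing.

Here the mutant may reach only half the parent's biomass. Your model would attribute that to lost NAD+ regeneration, and penalise every design containing the deletion.

Yet adding urea can return its early growth and glucose uptake to about the parent's. The evidence is limited to one background and the cause is unproven. Less acid means less dosed ammonia, but urea also releases CO2, so a nitrogen calculation cannot dismiss the effect.

We suggest replicate runs of both strains with and without 5 g/L filter-sterilised urea, at fixed agitation, aeration and volume. We will log ammonia delivered and residual ammonium. Fit a redox penalty only after that comparison, and shortlist producers by product per biomass, since a poor grower may win in fed-batch once its growth is restored.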